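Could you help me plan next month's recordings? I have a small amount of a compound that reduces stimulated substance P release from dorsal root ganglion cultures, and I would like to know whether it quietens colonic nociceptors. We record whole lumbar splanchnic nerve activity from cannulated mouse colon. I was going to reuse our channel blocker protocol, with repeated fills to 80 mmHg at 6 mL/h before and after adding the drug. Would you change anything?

I would change the stimulus. Your fills last about 100 seconds and suit direct blockers of mechanotransduction, but the firing they evoke has no detectable substance P component. Your compound could work perfectly and leave those traces unchanged. A long distension to high pressure gives it something to inhibit.

1. Assign separate preparations to vehicle, your compound and 10 µM aprepitant, which blocks the NK1 receptor for substance P.
2. Keep 10 µM atropine and 10 µM nifedipine in the bath to stop contractions. The peptide contribution survives both.
3. Use pilot tissue to time a fill from 0 to 120 mmHg at 1 mL/h. You want about 10 minutes. Compliance affects this, so adjust the rate if needed and then fix it.
4. Start each experiment with two ramps to 40 mmHg at that rate, and confirm that the responses are stable. Stopping there should limit peptide release before dosing.
5. Pretreat, leave the treatment flowing, and deliver one ramp to 120 mmHg.
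6. At each pressure, calculate 100 × (firing − resting firing) / (peak increase during the second 40 mmHg ramp).
7. Compare the curves and their areas across groups, and verify that the drug has not altered compliance.

An effective inhibitor should remove around a third of the integrated response, so choose group sizes for a partial effect. Look at aprepitant first. If it fails to reduce firing, you have not shown that substance P was recruited, and you cannot call your compound inactive.

Run your usual fills in other preparations. Inhibition confined to the long ramp fits a peptide mechanism, while inhibition of both points towards transduction or excitability.

This approach has had little validation, and nobody should assume that duration matters more than pressure. Remember also that 120 mmHg is above the physiological range.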